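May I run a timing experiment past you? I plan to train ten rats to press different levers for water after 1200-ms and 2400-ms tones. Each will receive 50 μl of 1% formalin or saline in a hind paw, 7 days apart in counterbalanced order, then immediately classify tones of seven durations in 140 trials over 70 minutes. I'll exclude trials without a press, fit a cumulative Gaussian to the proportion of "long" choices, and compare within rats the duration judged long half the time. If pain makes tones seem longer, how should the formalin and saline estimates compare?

The comparison depends on both sessions being judged against the same remembered standards. Those are learned without pain, and formalin acts acutely, so a tone that feels longer should reach the learned boundary at a shorter physical duration. Handling and injection occur in both conditions, and counterbalancing with a week's gap reasonably covers order effects. Any rewarded standards during testing could begin to recalibrate the rat, but one session of fluctuating pain is unlikely to overwrite extensive training.

One thing that does not cancel is the time course. Formalin produces a few minutes of early pain, a lull, and a second phase from roughly 15 to 60 minutes, so the fit pools painful and relatively comfortable trials. Excluding omissions may also preferentially remove the most painful moments, when the rat is licking its paw. Both effects shrink the shift. Erasing it would require almost all completed trials to fall outside the painful periods, which is unlikely when the second phase fills much of the session and the dose is moderate.

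Distraction could also differ between conditions, adding random presses after formalin. These mainly flatten the curve, although they can pull a simple cumulative Gaussian's midpoint slightly towards the centre of the tested range. Imitating or hiding a clear shift would take substantial or one-sided errors, which would be visible as poor accuracy at 1200 and 2400 ms.

If pain lengthens perceived duration, the formalin estimate should therefore be lower than the saline estimate, with the curve shifted left and more "long" choices at intermediate durations. As a rough illustration, a saline midpoint near 1700 ms would fall to about 1550 ms with a 10% average stretch. The whole-session difference will probably understate the effect at peak pain, but its direction should hold.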